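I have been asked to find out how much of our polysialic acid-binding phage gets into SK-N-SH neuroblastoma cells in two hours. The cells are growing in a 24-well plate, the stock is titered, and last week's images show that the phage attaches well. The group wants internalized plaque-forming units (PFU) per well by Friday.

Anything left outside will form plaques too. Acid can leave this phage attached while damaging my cells, and proteases only partly inactivate it, so I will compete it off. After two medium washes, I will give three five-minute incubations in fresh medium with 1 mg/mL soluble polysialic acid at 37 °C, then five PBS washes. Matched wells will get identical handling without lysis. My answer is lysed PFU minus unlysed PFU, provided the unlysed share is small. Otherwise, I need more competitor or more rounds.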